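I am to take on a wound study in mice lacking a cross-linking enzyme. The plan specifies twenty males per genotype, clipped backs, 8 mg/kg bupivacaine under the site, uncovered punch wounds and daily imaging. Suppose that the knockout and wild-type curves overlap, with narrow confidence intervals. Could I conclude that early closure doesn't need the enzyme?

Low power would be the standard objection, but narrow intervals would answer it. What bothers me is that I would have no reference animal free of a local drug. A baseline that is itself an intervention can use up the range in which an effect would show. I remember that control T cells injected beside a tumour remnant can clear it, possibly by recognising it as foreign, leaving engineered cells little to improve on.

My controls might instead be dragged down to the mutants' level, giving a false negative. Bupivacaine can slow early healing for days and remove a genuine genotype difference, despite equal dosing and an unchanged closure day. Dampened inflammation is an untested explanation, and reports conflict, so I need my own check.

I could write only that no difference was detected under local bupivacaine, which may mask one, and that the enzyme's role is unresolved. To go further, I'll randomise both genotypes concurrently to drug or saline, with vet-approved alternative analgesia for all, and estimate how much the genotype gap over days 0–5 changes between treatments.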